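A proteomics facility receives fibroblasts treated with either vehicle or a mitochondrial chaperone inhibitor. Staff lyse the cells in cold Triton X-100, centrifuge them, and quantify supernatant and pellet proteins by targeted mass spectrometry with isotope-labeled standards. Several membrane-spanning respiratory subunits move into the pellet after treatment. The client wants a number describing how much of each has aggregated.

Begin with what sediments. Let a protein's total, T, comprise extracted material E, dispersible material D, and resistant aggregate A. Gentle lysis gives the pellet share

U = (D + A)/T.

Peptides from D and A look identical to the spectrometer, so no improvement in precision separates them. For membrane proteins, D can account for most of a treatment's effect.

A second equation requires a second preparation. Sonicating in detergent before centrifugation moves D into the supernatant, giving

S ≈ A/T, and hence U − S ≈ D/T.

Accordingly, halve every lysate and sonicate one half on ice, initially for eight 5-second pulses. Spin both at 20,000 × g for 15 minutes at 4°C and quantify equivalent portions, obtaining U and S as pellet/(pellet + supernatant). Confirm that a known aggregate still sediments while SOD2 and unaffected VDAC are extracted.

A positive S(treated) − S(vehicle) supports aggregation. An increase confined to U indicates sonication-sensitive material, possibly loose aggregates or incompletely extracted membranes. Evidence is too limited to supply a conversion from U to S, so measure both for every subunit.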